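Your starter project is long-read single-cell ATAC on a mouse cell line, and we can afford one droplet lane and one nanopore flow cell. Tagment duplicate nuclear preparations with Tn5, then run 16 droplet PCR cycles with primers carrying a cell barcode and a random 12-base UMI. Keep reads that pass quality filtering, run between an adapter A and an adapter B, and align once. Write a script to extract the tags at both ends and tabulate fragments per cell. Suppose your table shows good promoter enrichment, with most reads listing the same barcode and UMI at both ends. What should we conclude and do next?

Promoter enrichment tells me that Tn5 probably sampled open chromatin, but it comes from the alignments and says nothing about my tags. Matching cell barcodes make sense, since both primers come from one droplet. Matching UMIs don't. The two ends are primed by separate oligos, so independent random 12-mers should agree about once in 17 million reads. Nothing described here copies one end's UMI to the other.

Could the molecules really look like that? A foldback, or a strand read straight into its complement, would repeat a tag, but it should have the same adapter at both ends and align twice, so my filters should remove it. PCR duplication repeats tags between reads without making the ends of one read agree. A badly limited UMI pool would have to be dominated by one sequence per droplet to give mostly matches, which seems unlikely.

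That leaves my script. For agreement to mean anything, it must have read two different stretches of sequence, and I haven't shown that. If it searches the read and then its reverse complement, it could find the same tag twice, or I may simply have reused a variable. Nanopore errors should also spoil a fair share of true matches. I think a bug is much the likeliest cause, in which case the barcode agreement is empty too and could be hiding chimeras. Even correctly extracted UMIs risk inflating my counts, because fresh primers can introduce new ones throughout the 16 cycles.

I'll treat the fragments-per-cell table as unvalidated and spend nothing more on sequencing. I'll mark the adapters and tags by hand in about fifty raw reads from both orientations, compare their positions and sequences with what my script extracts, and fix any discrepancy. Then I'll rebuild the table from reads whose two barcodes truly agree, collapsing duplicates by cell barcode and both Tn5 insertion coordinates.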